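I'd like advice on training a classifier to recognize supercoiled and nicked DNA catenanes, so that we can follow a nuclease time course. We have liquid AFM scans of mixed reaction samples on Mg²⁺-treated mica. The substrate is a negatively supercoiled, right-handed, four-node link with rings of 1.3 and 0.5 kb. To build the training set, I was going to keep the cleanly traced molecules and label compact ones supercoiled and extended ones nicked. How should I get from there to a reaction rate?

Replace those labels before training, or your reaction may appear to run backwards. On this surface, small supercoiled rings give up most of their plectonemic crossings. Right-handed catenation favors positive writhe, and after nicking the large ring can curl into a positive loop held within the small one. Negative supercoiling suppresses this arrangement. Your product may therefore look more compact than your substrate.

1. Check the surface with unlinked plasmids in both states. If the supercoiled plasmid shows only a small share of its expected crossings, anticipate that catenane clustering will rise during digestion.

2. Prepare untreated and fully nicked catenanes, verify them by electrophoresis, and deposit them exactly as you did the reaction samples. These standards are essential because the reversal has been seen in only one geometry and its mechanism is unconfirmed.

3. Train on shape labels, defined by the number of crossing regions and branches per region. Use open, taut, bow-tie, clustered and unclassified. Restore the tracing failures, since merged crossings often defeat tracing, and compare the output with manual scoring.

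4. Verify the link separately on well-spread molecules at 0.5–1 nm per pixel, accepting contour lengths within about 7% of the expected values. At each crossing, the duplex whose height profile is wider at half maximum passes over. Flag calls where 1 − (smaller width / larger width) falls below about 0.26, adjusting this against hand labels. See whether reversing the weakest call alters the topology.

5. Convert each time point's clustered fraction, c, to apparent progress with f = (c − c₀) / (c₁ − c₀), where c₀ and c₁ belong to the untreated and nicked standards. Shapes overlap between states, so estimate populations rather than calling individual molecules. If the standards barely differ, use gels instead.

6. If first-order kinetics are appropriate, fit f = 1 − exp(−kt). Compare the rate with a gel time course, because the shape change probably reports mainly on the large ring.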